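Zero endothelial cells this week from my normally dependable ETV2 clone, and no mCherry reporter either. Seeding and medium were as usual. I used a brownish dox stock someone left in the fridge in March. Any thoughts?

The dox has almost certainly gone off. It degrades in solution, especially in light, and browning is a typical sign. Losing mCherry along with the endothelial cells means induction failed at the first step.

Discard that stock and dissolve fresh doxycycline hyclate in sterile water at 1 to 2 mg/mL. It should be clear yellow. Filter it and freeze small aliquots at -20 °C, protected from light. Use your usual dose, typically 0.5 to 2 µg/mL, and replace the medium daily, since dox loses activity at 37 °C.

Before committing a full experiment, treat one spare well with fresh dox and leave another untreated. You should see mCherry within about 24 hours. If you do, restart from uninduced cells, because this week's plates will have overgrown or drifted and are not worth rescuing.

If fresh dox also gives nothing, check the dilution and confirm your imaging settings on a known red fluorescent sample. Then suspect transgene silencing or a mixed-up line, although silencing usually appears as patchy, declining expression over several passages. Thaw an early-passage vial, apply selection if the construct allows it, and repeat the overnight test.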